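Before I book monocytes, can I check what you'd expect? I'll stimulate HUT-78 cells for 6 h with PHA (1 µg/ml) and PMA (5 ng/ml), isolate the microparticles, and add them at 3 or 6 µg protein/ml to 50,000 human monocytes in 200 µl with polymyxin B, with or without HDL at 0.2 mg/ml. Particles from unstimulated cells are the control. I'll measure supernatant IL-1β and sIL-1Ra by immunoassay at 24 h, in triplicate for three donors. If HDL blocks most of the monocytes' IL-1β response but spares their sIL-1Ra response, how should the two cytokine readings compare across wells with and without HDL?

Let's start with what goes into each well. The particles contribute 0.6 to 1.2 µg of protein, and we might worry that this includes cytokine. Preloaded sIL-1Ra, in particular, could look like a response that HDL spares. Responding monocytes at this density should give roughly hundreds of pg/ml of IL-1β and several ng/ml of sIL-1Ra. To supply even 1 ng/ml, the particles would need about 200 pg of accessible cytokine per microgram of protein. That is implausible for washed particles from a T-cell line that is a poor source of either cytokine. A particle-only well would confirm this cheaply.

Next we consider the stimulants. PMA is lipophilic and PHA binds membranes, so some of each could travel with the particles, and the unstimulated control would not account for that. However, PMA starts at only about 8 nM, and the cells and discarded medium should take most of it. Washing should leave a small residue. This bears on what makes the particles active, but it would not hide a selective effect of HDL on the two outputs.

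Finally, could the additives distort the readings? HDL can neutralise endotoxin, which might mimic inhibition of the particles, but polymyxin B is present on both sides and should already suppress modest contamination. HDL at 0.2 mg/ml is below plasma levels, so we have little reason to expect toxicity or serious immunoassay interference. Preserved sIL-1Ra production would itself argue against general cell damage.

We should therefore see the pattern you propose. At both particle doses, IL-1β should be much lower with HDL, falling towards the unstimulated-particle control, while sIL-1Ra stays elevated and roughly equal with and without HDL. The ratio of IL-1β to sIL-1Ra will fall within each donor, even if absolute levels differ. The design can show this, so go ahead and book the monocytes.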